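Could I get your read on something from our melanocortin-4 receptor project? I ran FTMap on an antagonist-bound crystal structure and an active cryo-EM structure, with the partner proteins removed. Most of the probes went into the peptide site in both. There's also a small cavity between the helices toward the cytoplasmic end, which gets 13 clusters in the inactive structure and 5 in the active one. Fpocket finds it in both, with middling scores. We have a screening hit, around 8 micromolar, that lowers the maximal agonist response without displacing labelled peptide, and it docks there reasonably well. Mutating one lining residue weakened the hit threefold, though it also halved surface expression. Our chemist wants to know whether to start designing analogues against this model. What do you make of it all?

I'd start a small analogue series, but I wouldn't design it against this model yet. The site is plausible, since a cavity that weakens on activation would suit a negative modulator. Don't count 13 clusters against it, as real GPCR allosteric pockets often miss the usual 16, probably because the orthosteric site competes for probes. Check instead whether it ranks in the top three by FTMap or FTSite. However, that only makes it a candidate, docking adds little proof, and a threefold shift with halved expression could reflect altered folding or receptor reserve.

First rule out assay interference or toxicity, using forskolin and an unrelated Gs-coupled receptor. Then retest the mutant against wild type at matched surface expression, adding two or three other lining mutations and one outside the pocket.

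Meanwhile, your chemist could make or buy 10 to 20 analogues, including a few that the pose predicts will be inactive. If those and the mutants behave as predicted, design against the inactive structure. Otherwise, let measured activity guide the chemistry.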